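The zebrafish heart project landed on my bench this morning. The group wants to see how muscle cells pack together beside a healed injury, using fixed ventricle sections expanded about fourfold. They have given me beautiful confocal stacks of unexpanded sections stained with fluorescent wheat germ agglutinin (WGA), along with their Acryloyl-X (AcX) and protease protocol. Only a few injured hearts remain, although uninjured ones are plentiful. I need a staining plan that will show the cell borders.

My first thought was to reuse their stain, but what will hold it in the gel? AcX needs amines, and WGA is poor in lysines. Much of the label would probably leave during digestion and washing. I should copy its pattern onto something with its own anchors, so I am ordering biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore now.

These amounts are only starting guesses. I will permeabilize gently, stain with the biotinylated WGA at 5–20 µg/mL for at least a night, and wash well. Next comes the streptavidin, at 10–20 µg/mL overnight, and another wash. It has to be in place before gelation, because joining the polymer is how it keeps the pattern. I must keep free biotin out of the buffers, or the readout sites will fill.

Then I can apply AcX for the tissue proteins, gel and digest. Once the protease is rinsed away, I will give the gel about 1 µM biotin-coupled fluorophore overnight, wash and expand. That way the dye escapes polymerization damage.

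The evidence for loss is qualitative, reports from other labs are mixed, and the success I know of is in mouse brain. I will test uninjured hearts first, including a directly labeled section and one without WGA to expose endogenous biotin and nonspecific binding.

For the direct label, mean brightness should scale as R/E³, with R the retained fraction and E the linear expansion. I cannot borrow the antibody value of about one half. I will measure R as integrated, background-subtracted signal after expansion divided by that before, using the same anatomical volume and matched settings.

Exposures will come from the expanded pilot, where I expect somewhat sparser labeling. A dark core would call for thinner sections or longer incubations. If the whole gel is faint, I will try digesting for less time.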